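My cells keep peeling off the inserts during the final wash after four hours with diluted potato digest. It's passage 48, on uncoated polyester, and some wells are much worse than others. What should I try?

My best bet is that the digest is loosening the cells, probably through residual proteases and bile, and the wash finishes the job. Pass it through a 3 kDa filter or inhibit the proteases with AEBSF, and try a further twofold to fourfold dilution. Dilution also helps with potato glycoalkaloids, especially if you included peel. A 10 kDa filter removes intact enzymes but can still leave Caco-2 monolayers leaky. That varies between labs, so check TEER even if the peeling stops.

Next, look at the wash, since handling would explain the variation between wells. Use warm HBSS containing calcium and magnesium, pipette slowly down the wall and avoid vacuum aspiration. Empty the lower compartment first and refill it last, so pressure never lifts the monolayer from beneath.

Weak attachment could be contributing too. Coat your next inserts with collagen I at about 5 to 10 µg/cm², and avoid overgrown cultures. Passage 48 alone isn't alarming for a line such as Caco-2.

To separate these, run buffer alone, digestion blank, your current digest and filtered digest, checking microscopy and TEER before washing. Peeling in buffer points to handling or attachment. Damage from the blank implicates enzymes or bile, and filtration may reduce both. Damage only with potato points to the sample, so check its pH and osmolality.

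If it persists, cut exposure to two hours and thaw an earlier passage. Collect your basolateral samples before washing, but only trust wells whose barrier was still intact.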